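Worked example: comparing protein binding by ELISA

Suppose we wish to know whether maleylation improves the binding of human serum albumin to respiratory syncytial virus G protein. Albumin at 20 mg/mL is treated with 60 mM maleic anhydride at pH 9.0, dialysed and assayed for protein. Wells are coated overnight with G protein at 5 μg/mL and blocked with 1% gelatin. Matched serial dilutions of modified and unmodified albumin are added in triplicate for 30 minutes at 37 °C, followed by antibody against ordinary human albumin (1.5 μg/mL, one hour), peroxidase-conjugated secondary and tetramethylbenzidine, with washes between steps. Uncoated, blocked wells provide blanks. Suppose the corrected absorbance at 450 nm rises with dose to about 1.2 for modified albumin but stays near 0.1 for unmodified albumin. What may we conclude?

The colour depends on both how much albumin stays in the well and how well the antibody sees it, so I first wonder whether the two albumins are detected equally. Maleylation converts positively charged lysines into negatively charged groups and can loosen the fold. Albumin at 20 mg/mL is about 0.3 mM, or roughly 18 mM lysine, so 60 mM anhydride should modify it extensively, and some epitopes may well change.

But which way would that push the result? An antibody raised against ordinary albumin should recognise the modified form equally well or worse, which would understate its binding. To explain 1.2 against 0.1 with equal amounts bound, maleylation would have to improve recognition by roughly tenfold or more. That is implausible, and the strong signal shows that enough recognition survives. The low reading for unmodified albumin is credible too, since that is the very antigen the antibody should detect.

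Next I ask whether the highly anionic protein simply sticks to gelatin or plastic. It could to some extent, but the uncoated, blocked wells, taken through the same albumin dilutions, measure that sticking. It would have to be far greater in coated wells for reasons unrelated to G protein to leave a corrected signal of 1.2, and I see no reason to expect that. Meanwhile, G protein has a basic heparin-binding region, which offers a natural site for a polyanion.

I conclude that maleylation markedly increases albumin's binding to immobilised G protein, in a dose-dependent way, while unmodified albumin binds little under these conditions. The interaction is probably largely electrostatic. I wouldn't read the twelvefold absorbance ratio as a ratio of affinities, and selectivity for G protein or inhibition of infection would each need a separate experiment.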